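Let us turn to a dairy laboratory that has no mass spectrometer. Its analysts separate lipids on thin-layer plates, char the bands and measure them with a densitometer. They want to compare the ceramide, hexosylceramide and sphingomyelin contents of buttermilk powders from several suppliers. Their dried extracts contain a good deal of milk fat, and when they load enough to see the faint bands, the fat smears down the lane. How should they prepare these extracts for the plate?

Partition the extract once between two volumes of hexane and one volume of methanol containing just 2% water. Many of you would reach for 95% methanol, reasoning that sphingolipids will all stay together. Sphingomyelin and hexosylceramides do stay in the methanol, but free ceramides behave more like cholesterol. Taking dry methanol as your reference, you give up around a quarter of them at 2% water and upward of half at 5%, and you cannot count on short chains escaping. Most of the fat is already gone at 2%. A densitometer can no more detect what you left in the hexane than a mass spectrometer can.

At the bench, begin with a small portion of dried extract, comparable to what 3 mg of tissue would yield. Add 2 mL of hexane, 980 microliters of anhydrous methanol and 20 microliters of water, pipetting the water with particular care. Give it three half-minute bursts on the vortex and five minutes in the centrifuge. Lift off the hexane and keep it. Blow the methanol down with nitrogen at 30°C, then redissolve in a small volume so that you can load more sample per lane.

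A deuterated standard would run with the native band, so here you should carry known amounts of each class through the whole procedure in parallel spiked samples to estimate recovery.

Our expectations come from one mouse tissue, and milk fat needs its own test. Split a pooled extract among 0%, 2% and 5% water, with three tubes each, and quantify both layers against calibration bands, diluting the hexane layer as needed. After correcting for dilution, divide the amount in methanol by the total in both layers. That is the fraction you keep. Check that spiked and native lipids agree, and settle on the smallest water content that gives a clean lane.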